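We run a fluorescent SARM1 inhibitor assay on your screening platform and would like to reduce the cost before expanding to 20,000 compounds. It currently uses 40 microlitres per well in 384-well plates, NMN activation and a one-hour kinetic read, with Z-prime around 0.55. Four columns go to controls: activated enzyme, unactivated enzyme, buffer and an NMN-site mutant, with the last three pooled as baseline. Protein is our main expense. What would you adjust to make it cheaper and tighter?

I would cut the volume and stop pooling the baseline. Unactivated SARM1 and the NMN-site mutant can both retain activity above buffer, so pooling them may inflate your standard deviation. Recalculate Z-prime from existing plates against each separately to see how much you gain.

For screening, use one column of activated enzyme with DMSO and one with a saturating reference inhibitor, or the complete mix without enzyme if you lack one. Keep the mutant and unactivated enzyme for batch checks. This takes you from 63 plates to 57.

The big saving comes from running 15 microlitres in black low-volume plates at unchanged concentrations, which uses about 60% less protein. Then try half the enzyme with a two-hour read, fitting only the linear phase after any activation lag. Keep NMN and substrate unchanged to preserve inhibitor sensitivity. Nonbinding plates and 0.01% Tween-20, if tolerated, limit protein loss. Spin and seal the plates, and check your dispenser's dead volume, which can swallow much of the saving.

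Before committing, run control plates on three days with a single protein lot, aiming for Z-prime above 0.6 and an unchanged reference IC50. Stripes suggest dispensing errors, while edge effects suggest evaporation or temperature gradients. If noise persists, 20 microlitres at the original enzyme concentration still halves your protein use.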